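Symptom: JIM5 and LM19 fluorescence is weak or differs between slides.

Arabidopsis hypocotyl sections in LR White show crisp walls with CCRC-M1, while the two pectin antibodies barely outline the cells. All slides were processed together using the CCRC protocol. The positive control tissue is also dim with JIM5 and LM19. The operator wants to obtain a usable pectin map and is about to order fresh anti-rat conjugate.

Possible cause: CCRC buffers often contain 500 mM NaCl, which can destabilize LM and JIM labeling. Because the affected primaries are all from rat, the result mimics a failed conjugate. A control processed only in high salt cannot distinguish these faults.

Remedy: Check the recipe. If it contains 500 mM NaCl, switch the LM and JIM washes and secondary diluent to 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Process CCRC slides separately in the original buffer.

Confirmation: Stain replicate adjacent sections at both concentrations, changing nothing else, including exposure. Give each condition positive tissue and a no-primary control to reveal added background.

- If low salt restores specific signal, repeat the affected samples in it.
- If positive tissue is dim either way, investigate the conjugate and primaries.
- If only the hypocotyl remains dim at 100 mM, few epitopes are accessible, possibly through masking or esterification.

Limits: This remedy comes from practical observation, and antibodies may differ. Successful PBS or TBS protocols need no adjustment.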